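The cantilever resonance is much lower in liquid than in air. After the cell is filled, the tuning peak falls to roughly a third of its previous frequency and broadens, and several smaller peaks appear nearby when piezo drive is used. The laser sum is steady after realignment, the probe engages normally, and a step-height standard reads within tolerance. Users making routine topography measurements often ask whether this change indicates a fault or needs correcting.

This is normal and needs no correction. The cantilever drags liquid with it, which increases its effective mass and lowers the resonance, commonly to about a third of the air value. Viscous damping broadens the peak, and the smaller peaks are acoustic resonances of the holder and cell excited by the piezo. The steady sum, normal engagement and correct step height all indicate a healthy system.

For routine topography, users only need to retune in liquid:

1. Allow 10 to 15 minutes for the cell to settle, then zero the photodetector.
2. Record a thermal spectrum, if available, to locate the true resonance.
3. Choose a strong, stable drive peak near that frequency, since the tallest peak overall may belong to the cell.
4. Recheck the tune close to the surface, then engage and use the highest amplitude setpoint that tracks well.

The spring constant is unchanged, but deflection sensitivity must be remeasured in liquid if amplitudes or forces are needed in real units. The peaks may also move as the liquid volume changes, so retune after topping up.

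Investigate only if the sum falls, the amplitude jumps or tracking becomes erratic. In that case, check first for a bubble on the cantilever or a poorly seated chip.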